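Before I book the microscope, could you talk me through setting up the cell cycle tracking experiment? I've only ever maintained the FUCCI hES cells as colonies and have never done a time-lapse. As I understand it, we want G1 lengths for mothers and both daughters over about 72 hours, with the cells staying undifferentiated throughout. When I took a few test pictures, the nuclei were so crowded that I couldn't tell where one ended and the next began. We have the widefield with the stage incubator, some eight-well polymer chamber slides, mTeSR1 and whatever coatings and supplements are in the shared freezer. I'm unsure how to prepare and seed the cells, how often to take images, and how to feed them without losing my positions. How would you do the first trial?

I would seed single cells sparsely and run a 24-hour pilot at three densities before booking the full 72 hours. Crowding is your main obstacle, because each founder may become eight or more cells.

- Coat the slide with laminin-521 at 10 µg/ml for two hours at 37°C, since it supports single cells and flatter colonies. Matrigel also works if that is what you have.
- Dissociate with Accutase and seed 2,000, 5,000 and 10,000 cells per cm² in 300 µl mTeSR1 with 10 µM Y-27632. Let them settle on a level surface for 15 minutes.
- Remove the inhibitor after 24 hours and allow several hours' recovery, as colonies tighten without it.
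- Equilibrate the stage for at least an hour at 37°C with humidified 5% CO2, and fill spare wells with PBS.
- Choose five or so fields per well containing groups of two to four cells. Image both reporters and phase contrast at 20x every ten minutes, with hardware autofocus if available. G1 lasts only about three hours, so longer intervals cost precision.
- Start with low illumination, 2 × 2 binning and exposures of 100 to 200 ms.
- Feed daily between frames with warm, pre-gassed medium, leaving the slide clamped. Practise lifting the lid beforehand, and recheck focus afterwards.

Check which FUCCI version you have. In the original, newborn cells are briefly dark, so measure G1 from anaphase to green onset, using a fixed threshold. Only mothers whose birth you recorded give a complete G1.

Expect divisions roughly every 15 to 20 hours. Keep an unilluminated well on the slide, and if imaged cells grow more slowly or die, reduce the light. Stain for OCT4 and NANOG at the end to check that they stayed undifferentiated.

Use the lowest density that grows well. If nuclei still merge, mix about one reporter cell with ten unlabelled parental cells, which keeps survival high and separates the fluorescent families.

Another fallback is to seed about 10,000 cells per cm² on poly-D-lysine in mTeSR1, keeping 10 µM Y-27632 in throughout. Sustained ROCK inhibition loosens junctions, so on this surface cells can stay undifferentiated and largely separate for a few days, whereas on Matrigel they still form colonies. This may not suit every line, and growth is slower, so test one well and compare G1 lengths with inhibitor-free cells on matrix before relying on it.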